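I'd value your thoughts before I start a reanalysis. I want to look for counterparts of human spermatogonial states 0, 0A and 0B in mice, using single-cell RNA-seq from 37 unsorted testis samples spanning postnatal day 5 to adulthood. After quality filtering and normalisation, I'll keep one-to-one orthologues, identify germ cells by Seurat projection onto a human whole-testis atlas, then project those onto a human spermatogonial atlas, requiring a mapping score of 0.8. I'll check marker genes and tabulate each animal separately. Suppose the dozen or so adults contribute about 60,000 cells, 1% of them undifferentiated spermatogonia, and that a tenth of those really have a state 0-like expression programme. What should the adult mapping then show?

You should see a small but clear state 0-like population, up to about 60 cells, spread across most or all adults. One per cent of 60,000 gives 600 undifferentiated spermatogonia, and a tenth of those gives 60, or roughly five per animal. Could unsorted tissue miss them altogether? At that average, an individual mouse has under a 1% chance of yielding none, assuming similar sampling, and missing them in every mouse is effectively impossible. The 0.8 cutoff will probably trim the count, but even keeping half leaves about 30 cells. Per-animal proportions will be noisy, with perhaps an occasional zero, while the pooled cells should suffice for your marker check.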